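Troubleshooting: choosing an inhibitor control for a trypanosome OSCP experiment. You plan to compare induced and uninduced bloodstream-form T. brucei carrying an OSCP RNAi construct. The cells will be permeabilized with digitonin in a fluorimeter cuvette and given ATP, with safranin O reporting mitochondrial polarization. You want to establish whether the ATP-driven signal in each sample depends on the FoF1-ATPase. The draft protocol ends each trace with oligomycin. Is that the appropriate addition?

The usual probe is oligomycin, and its weakness is that it poorly reveals partial ATPase loss in growth assays. Bloodstream cells that keep dividing after strong OSCP or Tb1 knockdown show only about a twofold fall in its IC50, against tenfold or more for the ADP/ATP carrier inhibitor carboxyatractyloside. That matters when a change in drug sensitivity is your evidence for a defect.

Here you are asking whether a signal in permeabilized cells depends on the enzyme, and no IC50 is involved. Oligomycin inhibits the enzyme directly and fully reverses ATP-driven polarization, so it answers your question. Proceed as drafted.

1. Prepare equal numbers of induced and uninduced cells, handling them identically so that their traces can be compared.

2. Place each sample in 2 ml of assay buffer containing 5 µM safranin O and 4 µM digitonin.

3. Record fluorescence until the baseline is steady.

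4. Add 1 mM ATP and follow the signal to a plateau. The dye's fluorescence falls as the mitochondrion polarizes.

5. Add 10 µg/ml oligomycin and record the return toward baseline.

6. In a parallel sample, add the same volume of solvent alone, to check that the addition itself does not reverse the signal.

7. For each culture, compare the change produced by ATP with the change reversed by oligomycin.

Expect a strong knockdown to polarize more weakly. A smaller response that oligomycin abolishes is still dependent on the ATPase. Its size reflects the carrier as well as the enzyme, so any separate claim about the number of complexes needs native blots.

Carboxyatractyloside at 1 µM would also reverse the trace, but it does so by stopping ATP import, which demonstrates dependence on the carrier. Keep oligomycin as the final addition, and attribute the polarization it reverses to the FoF1-ATPase.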